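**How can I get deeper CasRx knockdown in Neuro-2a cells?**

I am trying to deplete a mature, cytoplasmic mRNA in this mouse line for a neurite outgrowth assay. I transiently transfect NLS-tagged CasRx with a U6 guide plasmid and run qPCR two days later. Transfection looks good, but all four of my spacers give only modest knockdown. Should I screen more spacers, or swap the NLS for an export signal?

**Best answer:** Move the guide to the cytoplasm before screening more spacers. U6 transcripts mostly stay nuclear, so retagging CasRx alone separates the enzyme from much of its guide supply. A modified U1 cassette makes capped guides that the cell exports.

Clone the human U1 promoter (about 400 bp), an adenosine at +1, the direct repeat, your 23-nucleotide spacer, the roughly ten native downstream nucleotides and the U1 3′ box. The box handles end processing, so omit the polymerase III terminator. The guide replaces the entire snRNA, which means no stem-loop 4 and no Sm site to drive re-import.

Remove the NLS and leave CasRx untagged, since it tends to work better that way than with an export signal.

Support for this design comes from transiently transfected human lines, mostly with reporters, so verify it in your mouse cells. Test identical spacers under both promoters, normalising each to a matching non-targeting control. If you check localisation by RNA FISH, co-express CasRx. Unbound U1 guides seem unstable and can look faint even when the cassette works.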